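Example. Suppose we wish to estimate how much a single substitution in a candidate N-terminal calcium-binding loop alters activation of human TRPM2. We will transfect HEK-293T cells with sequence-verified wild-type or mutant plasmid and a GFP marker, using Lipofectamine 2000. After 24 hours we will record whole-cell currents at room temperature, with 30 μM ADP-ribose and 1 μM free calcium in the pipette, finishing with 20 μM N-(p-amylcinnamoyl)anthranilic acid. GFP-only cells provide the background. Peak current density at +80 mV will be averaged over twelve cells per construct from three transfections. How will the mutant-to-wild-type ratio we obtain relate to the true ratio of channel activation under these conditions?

Whole-cell current is the product of the number of surface channels, their open probability and their single-channel current. Dividing by capacitance corrects for cell size, and GFP-only cells and the blocker establish the background, but none of these counts channels.

The main risk is therefore that the mutant reaches the surface less efficiently. Half as many normally gating channels would give a ratio of 0.5, and a true ratio of 0.5 would be read as 0.25. However, explaining a tenfold loss this way would require about 90% of the surface channels to be missing. That can happen when a substitution disrupts folding, but one change in a presumably exposed cytoplasmic loop is more likely to leave assembly and delivery largely intact. Modest differences in abundance would matter mainly if the measured effect were itself modest.

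A second risk is series resistance, because TRPM2 currents can reach several nanoamperes. At 5 nA, an uncompensated 5 MΩ loses 25 mV of the 80 mV command, reducing the larger current disproportionately and pulling the ratio towards one. Routine compensation of about 80% reduces this to a small error. A change in unitary conductance is unlikely so far from the pore.

The measured ratio should therefore approximate the true activation ratio at 30 μM ADP-ribose and 1 μM calcium, with no large systematic bias expected. If mutant currents are small, surface biotinylation is the appropriate confirmation before the whole loss is assigned to gating. The ratio describes activation at these concentrations and does not by itself establish altered calcium binding.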